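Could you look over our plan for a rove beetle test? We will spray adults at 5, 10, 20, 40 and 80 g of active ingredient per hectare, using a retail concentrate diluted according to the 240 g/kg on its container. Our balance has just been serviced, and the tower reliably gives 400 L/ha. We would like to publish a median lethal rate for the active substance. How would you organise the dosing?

All five rates depend on the container's 240 g/kg, which you have not measured. Actual content can differ by a tenth, sometimes a quarter or more, shifting your lethal rate despite a perfect balance and tower.

Start by assaying three representative portions with a validated chromatographic method and certified standard, and base your dilutions on the result. Analyse a sample of each stirred mixture taken at loading. Weigh deposits before, during and after spraying. Then fit mortality against delivered g/ha, calculated as analysed concentration (g/L) times measured deposit (L/ha).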